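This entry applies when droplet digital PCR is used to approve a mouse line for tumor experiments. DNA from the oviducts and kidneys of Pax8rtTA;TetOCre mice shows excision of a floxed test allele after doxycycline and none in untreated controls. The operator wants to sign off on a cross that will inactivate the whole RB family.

An excision assay describes only the cells that supplied its DNA. This driver also recombines in thymic epithelium without induction, where RB family loss can produce fatal overgrowth. Sample wherever the mutation could cause disease, including never-treated thymus. Sort EpCAM-positive cells first, because thymocyte DNA dilutes the signal, and calculate excised copies divided by excised plus intact copies. Documentation is limited, so establish the level locally. If excision appears, pilot the intended genotype with and without doxycycline, tracking breathing and comparing thymus weight with Cre-negative littermates.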